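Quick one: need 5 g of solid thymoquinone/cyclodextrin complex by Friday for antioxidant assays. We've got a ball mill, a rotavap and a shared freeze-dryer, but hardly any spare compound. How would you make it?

I'd freeze-dry it, so book the dryer now. Thymoquinone is reactive and melts near 45 °C, and hot spots at ball impacts could degrade it even with cooling.

- Use 0.58 g thymoquinone with 4.9 g hydroxypropyl-β-cyclodextrin (about 1:1 molar), allowing for 10% handling loss.
- Dissolve the cyclodextrin in about 250 mL water, add the compound and stir overnight, sealed and dark. Filter, freeze in shallow layers and dry for about 48 hours.
- Assay content by HPLC and dose accordingly, since some may sublime. Loss of the DSC melting peak, versus a physical mixture, supports complexation only if the compound is still there.

If the dryer is taken, try milling 200 mg first in a small jar at around 300 rpm, in 5 minute bursts with cooling breaks. Assay as you go and scale up only if content holds. Skip the rotavap, which can strip the compound. Store it cold in sealed amber vials, and include a cyclodextrin-only assay control.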